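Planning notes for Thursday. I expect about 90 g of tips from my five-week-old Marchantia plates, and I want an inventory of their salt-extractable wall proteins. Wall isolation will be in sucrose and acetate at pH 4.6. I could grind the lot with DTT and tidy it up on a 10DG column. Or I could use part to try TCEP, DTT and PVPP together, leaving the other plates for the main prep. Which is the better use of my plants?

DTT followed by a column is the natural first choice, but it could cost me the harvest. These tips give very dark extracts even with DTT, and the 10DG won't take that color out. Grinding with all three additives gives light brown material good enough for proteomics.

So I'll go small first. Eight 5 g portions should give only around 100 µg of protein apiece. All get 1% PVPP, protease inhibitors and the same timing, with everything added before I grind. I'll run these in pairs:

- A gets 20 mM DTT, reset to pH 4.6.
- B gets 30 mM DTT, also reset.
- C gets 20 mM DTT and 10 mM TCEP, also reset.
- D repeats C, with pH measured but left alone.

I suspect TCEP matters, though that isn't settled. Pale extracts from only C and D would show that it helps. A pale B would mean extra reductant suffices. D alone, at lower pH, would implicate acidity.

I'll give the remaining plates whichever pale condition delivers enough protein and clean SDS-PAGE bands.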